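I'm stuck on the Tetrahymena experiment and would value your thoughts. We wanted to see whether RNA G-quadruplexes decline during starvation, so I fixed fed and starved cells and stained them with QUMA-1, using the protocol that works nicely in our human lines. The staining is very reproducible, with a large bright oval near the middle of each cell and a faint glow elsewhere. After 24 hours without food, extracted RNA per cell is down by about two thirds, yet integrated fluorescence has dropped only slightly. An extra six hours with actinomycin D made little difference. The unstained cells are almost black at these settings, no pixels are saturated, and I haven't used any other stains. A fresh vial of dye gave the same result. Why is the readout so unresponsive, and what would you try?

My best bet is that you're mostly measuring DNA. The bright oval is almost certainly the macronucleus, whose DNA would largely persist through starvation and actinomycin D. QUMA-1's preference for RNA quadruplexes in human cells may not carry over to A/T-rich organisms, where tens of thousands of G-rich telomeres, as in your macronucleus, could outshine the sparse quadruplexes in guanine-poor RNA. That needs checking in Tetrahymena before you read whole-cell intensity as RNA. Less likely, the dye is reporting stable nuclear RNA or sticking to protein.

To tell these apart, split fixed, permeabilised cells into buffer only, RNase-free DNase I (about 100 U/mL, with magnesium and calcium), DNase-free RNase A plus T1 (100 µg/mL and 1,000 U/mL), and both treatments. Digest for an hour at 37°C, then wash and stain everything in the same potassium-containing buffer. Stain parallel aliquots with DAPI to identify the oval and confirm that the DNA has gone. Loss with DNase points to DNA, and loss with RNase to RNA. Survival of both suggests nonspecific binding, although folded quadruplexes can resist digestion.

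Meanwhile, reanalyse your existing images with the oval masked out, since the faint glow may hold your answer. Record both integrated and mean cytoplasmic intensity, because starved cells shrink. For new images, use confocal sections and expose for the cytoplasm.

If it is DNA, make DNase treatment routine and try the dye at a half, a quarter and a tenth of your current concentration. Trust the remaining signal only if RNase removes it and an unlabelled quadruplex ligand, such as pyridostatin, competes it down. Then compare its decline with that of total RNA, as a two-thirds drop could simply reflect having less RNA.

If little survives, stain equal amounts of DNase-treated, extracted RNA in potassium and lithium buffers, or use rG4-seq to identify the transcripts involved, bearing in mind that both measure the capacity to fold rather than folding in the cell. Switching to BG4 is unlikely to help, because it also binds DNA quadruplexes and may miss sparse RNA ones.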